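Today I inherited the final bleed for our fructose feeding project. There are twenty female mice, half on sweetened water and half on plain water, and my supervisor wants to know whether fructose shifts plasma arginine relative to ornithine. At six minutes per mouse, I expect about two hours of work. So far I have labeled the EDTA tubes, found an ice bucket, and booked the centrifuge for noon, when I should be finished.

I actually need that centrifuge beside me all morning. By noon, my earliest tubes could show arginine under 20 µM and ornithine topping 150 µM, despite ice and flawless draws. Arginase probably drives the change, and I could mistake its work for the animals' metabolism.

I will spin each mouse's blood immediately, quick-freeze the plasma, and move it to −80°C, with a helper keeping pace. The effect is not well characterized, so I cannot assume a shorter wait is safe. To find out, I would compare held and immediately separated halves of several draws.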